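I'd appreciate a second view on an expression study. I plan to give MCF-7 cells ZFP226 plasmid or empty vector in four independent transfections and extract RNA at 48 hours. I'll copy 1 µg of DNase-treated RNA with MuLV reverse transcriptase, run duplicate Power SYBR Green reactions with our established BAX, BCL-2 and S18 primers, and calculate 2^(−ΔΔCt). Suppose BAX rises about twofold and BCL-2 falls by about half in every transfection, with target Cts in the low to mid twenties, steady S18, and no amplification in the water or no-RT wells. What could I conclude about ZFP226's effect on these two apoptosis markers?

Transfection itself can stress MCF-7 cells and shift both of these genes, but your empty-vector cells receive the same reagent and DNA exposure. With matched plasmid amounts and quality, that is unlikely to explain a consistent difference across four transfections.

A normalisation error is also a poor explanation. S18 is steady with equal RNA input, and a drifting reference would push both targets in the same direction, whereas yours move in opposite directions. S18 cancels out of the BAX to BCL-2 ratio altogether. Each change is about one cycle, which is readily measurable at Cts in the low to mid twenties with established primers, and your clean water and no-RT wells argue against contamination or genomic DNA.

You could conclude that ZFP226 expression raises BAX mRNA about twofold and roughly halves BCL-2 mRNA in MCF-7 cells at 48 hours, relative to empty vector. That is about a fourfold rise in the BAX to BCL-2 transcript ratio, averaged over the culture, and is a shift in the pro-apoptotic direction. Showing that the proteins follow, that the cells actually undergo apoptosis, or that ZFP226 acts directly on either gene would take separate measurements, but the expression result stands as it is.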